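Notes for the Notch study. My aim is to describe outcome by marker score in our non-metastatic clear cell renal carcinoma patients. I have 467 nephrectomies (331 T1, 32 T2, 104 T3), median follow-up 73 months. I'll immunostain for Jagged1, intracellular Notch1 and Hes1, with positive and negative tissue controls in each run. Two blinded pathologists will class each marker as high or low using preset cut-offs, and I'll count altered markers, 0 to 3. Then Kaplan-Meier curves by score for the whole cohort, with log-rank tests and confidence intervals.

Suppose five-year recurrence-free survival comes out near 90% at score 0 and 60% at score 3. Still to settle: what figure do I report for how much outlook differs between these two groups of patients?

If I imagine this figure turning out misleading despite good staining controls and blinded scoring, the step I would look at is pooling the stages. With 104 T3 tumours, score 3 could well be enriched for advanced disease, and no tissue control would reveal that. To explain the whole gap, the imbalance would have to be large. Taking rough, illustrative five-year recurrence-free rates of 90% for T1 and 60% for T3, score 0 would need to be almost all T1 and score 3 almost all T3. A partial contribution seems much likelier.

But would even that extreme make the figure wrong? The aim is to describe outcome by score in these patients. If score 3 patients have more advanced tumours, that is part of why their outlook is worse, and the difference is still real. Adjusting for stage would answer a separate question, namely whether the markers add information once stage is known. I also see no difficulty with the time point, since a median follow-up of 73 months supports a five-year estimate.

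So I would report the unadjusted Kaplan-Meier difference: five-year recurrence-free survival is about 30 percentage points lower at score 3 than at score 0, at 60% versus 90%. I would give its 95% confidence interval, using the square root of the summed Greenwood variances as the standard error, along with the numbers at risk. Equivalently, the five-year event risk is about 40% versus 10%, or fourfold. I would show the stage mix in each group for context, without claiming that the difference is independent of stage or caused by Notch signalling.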